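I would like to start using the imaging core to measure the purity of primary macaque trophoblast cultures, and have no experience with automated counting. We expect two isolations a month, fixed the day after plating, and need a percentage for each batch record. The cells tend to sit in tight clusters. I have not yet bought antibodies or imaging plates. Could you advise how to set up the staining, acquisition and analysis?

I would stain for cytokeratin 7 (CK7), vimentin and DNA, and report the percentage of nuclei in CK7-positive, vimentin-negative cytoplasm. Counting nuclei avoids having to find cell boundaries within clusters. Speak to the core before ordering, so that the plates and fluorophores suit their instrument.

Buy black 96-well plates with optical polymer bottoms. Mouse anti-CK7 clone OV-TL 12/30 and a rabbit anti-vimentin are a sensible starting pair, but confirm reactivity on macaque placental sections. Use highly cross-adsorbed secondaries in the 488 and 647 channels. Seed three wells per batch at about 30,000 to 50,000 cells each, plus a secondary-only control. Fibroblasts grown from leftover tissue make a useful CK7-negative, vimentin-positive control.

Fix in 4% formaldehyde for 15 minutes, following your macaque B virus precautions. Permeabilise in 0.2% Triton X-100 for 10 minutes and block in 5% goat serum for an hour. Apply primaries overnight at 4°C, initially titrating around 1:100 to 1:400, then goat secondaries at 1:500 with 1 µg/mL DAPI for an hour.

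Acquire 16 to 25 preset fields per well at 20x, aiming for at least 2,000 nuclei per batch with consistent, unsaturated exposures. Widefield is adequate for flat clusters, but use a short confocal stack if nuclei overlap.

In CellProfiler or the core's software, segment nuclei and measure both markers in a ring 1 to 2 µm wide around each. StarDist or Cellpose helps if touching nuclei merge, which would undercount trophoblasts. Set thresholds from the controls, and keep double-positive and double-negative cells in the denominator, listing them separately. Inspect double positives, which may be fibroblasts lying against trophoblasts or cells that really express both markers. The latter can dominate the first few mild trypsin digests of early-gestation rhesus villi, so CK7 alone can make a poor batch look pure. If they are common, stain each digest separately before deciding which to pool, as later rounds may be much purer.

For the first three batches, count about 300 nuclei by hand and look for agreement within five percentage points, then lock the pipeline. Record mean purity, variation between wells, nuclei counted and pipeline version. If the clusters remain uncountable, use flow cytometry before plating, remembering that it also counts cells that would never have attached.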